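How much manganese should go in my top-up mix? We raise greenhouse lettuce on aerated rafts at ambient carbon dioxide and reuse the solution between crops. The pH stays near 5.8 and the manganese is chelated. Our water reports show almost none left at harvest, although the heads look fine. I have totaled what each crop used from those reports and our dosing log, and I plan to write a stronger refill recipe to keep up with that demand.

Test the plants before raising the dose. Your "demand" is only an upper limit, because lettuce may contain all the manganese that vanished or under half of it. Large gaps occur even with chelate at your pH, and you can't assume the balance sits in the roots. That range also rules out knocking off a set percentage.

Have young leaves, mature leaves and roots dried, weighed and analyzed separately. Add up dry mass × concentration to find uptake, and divide by total dry mass for the whole-plant concentration. Ask the lab whether the tissue indicates a shortage. Lettuce can be adequately supplied even when manganese is undetectable in the final water.

Then use refill (mg/L) = target whole-plant concentration (mg/g) × dry mass grown per liter transpired (g/L).

The last term is about 3 g/L for your conditions. As an illustration, a target of 50 mg/kg is 0.05 mg/g, which calls for 0.15 mg/L. Published tissue levels vary too widely to tell you your crop's status, so increase manganese only if your own results show a need.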